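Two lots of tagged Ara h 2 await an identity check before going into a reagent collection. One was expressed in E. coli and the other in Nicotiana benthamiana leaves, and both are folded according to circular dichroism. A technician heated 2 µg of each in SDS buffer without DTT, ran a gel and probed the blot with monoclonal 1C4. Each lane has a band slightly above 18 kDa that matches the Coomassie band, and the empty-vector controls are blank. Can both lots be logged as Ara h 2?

Start from what produces a band. Protein must reach the membrane, its epitope must be recognizable there, and the detection reagents must work.

It follows that a blank is ambiguous, since any one of these can fail. Recognition is the weak point when 1C4 meets natural Ara h 2 from roasted peanuts, which can be invisible unless reduced. Such material calls for 75 mM DTT and 10 minutes at 95 °C, however well a recombinant control performs.

Here, however, both lots are folded recombinants, from bacteria and from leaves. The antibody recognizes these forms with or without reduction, so the ordinary reasoning applies:

1. A visible band means that transfer, recognition and development all succeeded.
2. Blank empty-vector lanes argue against binding to host proteins.
3. Natural isoforms run near 16–18 kDa and a tag adds mass, so the position fits.
4. Agreement with Coomassie ties the signal to the purified product.

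Log both lots as Ara h 2 and record the buffer used. There is no need to repeat the blot with DTT.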